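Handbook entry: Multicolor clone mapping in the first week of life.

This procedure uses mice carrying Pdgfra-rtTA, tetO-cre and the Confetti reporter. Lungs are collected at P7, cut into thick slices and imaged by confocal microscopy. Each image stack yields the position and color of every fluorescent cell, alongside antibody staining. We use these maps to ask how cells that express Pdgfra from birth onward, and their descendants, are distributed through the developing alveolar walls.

1. Feed ordinary chow throughout gestation. Doxycycline before birth marks additional lineages, which would then appear in the maps.

2. Inject every pup intraperitoneally with doxycycline at 100 mg/kg, once, on P0. This step matters most. Medicated chow works in pregnancy, but newborns do not eat it, and milk probably supplies too little drug. Injecting the mother also relies on milk. Poor induction is easy to overlook with Confetti, because scattered color looks normal, and it can make the lineage's territory seem smaller than it is.

3. Weigh each pup to set its volume. Microliters equal dose (mg/kg) × weight (g) ÷ concentration (mg/mL), so a 1.3 g pup receives 13 µL of a 10 mg/mL solution in sterile saline. Use a 30-gauge or finer needle and watch the site, since one leaked droplet can hold much of the dose.

4. Supply the mother with 625 mg/kg doxycycline chow from P0 to P7 to continue exposure. Cells can recombine throughout that week, so do not date every cluster to birth.

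5. Image undosed animals of the same genotype with the first litter. Colored cells should be rare, or the label cannot be attributed to the dosing period.

6. Count the fraction of PDGFRα-positive cells showing any reporter color to measure efficiency. Score differentiation markers among colored cells separately, because those proportions can look the same with sparse or thorough labeling. Check also that same-color clusters are well enough separated to be treated as clones.

7. If coverage is too low, review injection technique before piloting repeat doses, since the intended dose may never have stayed in the pup.

8. Compare injection plus chow against chow alone when establishing this cross. The benefit of injection rests on limited, unquantified evidence, and reporters differ in how readily they recombine.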